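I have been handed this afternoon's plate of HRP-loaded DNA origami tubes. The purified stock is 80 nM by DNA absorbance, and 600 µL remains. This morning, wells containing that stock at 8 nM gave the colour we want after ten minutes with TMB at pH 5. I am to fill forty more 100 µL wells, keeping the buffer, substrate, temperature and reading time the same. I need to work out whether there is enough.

Where did the 8 nM target come from? Had it been borrowed from free HRP-oligonucleotide, I could not trust it for origami. Loaded tubes can have roughly fivefold less activity per mole with o-phenylenediamine at pH 5, with a larger shortfall for TMB, while enzyme in well-filled closed cages can be almost ten times as fast as free HRP with ABTS at pH 7.5. The picture is inconsistent across labs and its cause is unsettled, so anyone switching from free enzyme should compare rates under their own conditions first.

But this target came from the very stock I am using, today, in the same assay. Its occupancy and any effect of confinement are already reflected in this morning's colour. I can simply scale up.

Forty wells need 8 × 100 × 40 / 1000 = 32 pmol, or 400 µL of stock. Allowing 10% extra brings that to 440 µL, so I have enough. I will use 10 µL per 100 µL reaction, include our routine blanks and read at ten minutes.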